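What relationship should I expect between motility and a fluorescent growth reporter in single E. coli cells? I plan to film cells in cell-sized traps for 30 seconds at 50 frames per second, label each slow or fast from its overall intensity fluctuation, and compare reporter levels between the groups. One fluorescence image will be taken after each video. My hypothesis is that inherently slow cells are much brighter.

**Best answer:** Damage from the excitation light can't affect your motility scores, since that exposure comes after the video.

The weak point is that a label earned in half a minute is being treated as a property of the individual. When individuals drift in and out of a condition, the group caught in it includes many temporary visitors. Any trait peculiar to its permanent members is then diluted.

Here the visitors are capable swimmers. Tightly trapped bacteria alternate between vigorous motion and long slow spells, possibly because the walls hinder flagellar bundling. Even with a cleanly bimodal histogram, your slow group will be too large. If only lastingly slow cells are bright, expect a smaller difference than the real one, perhaps small enough for you to reject a correct hypothesis. How much smaller has to be measured.

Build the groups from each cell's history. Film for several minutes, still taking the fluorescence image last. In a sliding window of about 5 seconds, divide the standard deviation of trap intensity by that of an empty trap. Pool these values with equal weight per cell and, if two modes appear, use the crossing of two weighted Gaussians as the threshold. Then calculate q, each cell's fraction of windows below it. Cutoffs of 0.9 and 0.1 are untested starting points for separating persistently slow, switching and persistently fast cells. Compare brightness across those three groups, and plot it against q separately, so that staying slow is distinguished from spending some time slow.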